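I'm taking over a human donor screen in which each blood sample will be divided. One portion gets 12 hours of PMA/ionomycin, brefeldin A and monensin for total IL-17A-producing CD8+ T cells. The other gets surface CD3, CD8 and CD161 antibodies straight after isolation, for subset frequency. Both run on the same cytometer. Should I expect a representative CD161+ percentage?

A strong stimulus and an identity marker in one protocol give me pause, because affected cells can lose their label and be miscounted. Cells killed by a fluorescent virus can go dark and pass for uninfected in this way. With CD161, PMA/ionomycin lowers the surface signal, apparently by internalization, so stimulated cells call for staining after permeabilization.

But the cells being counted would have to meet the stimulus, and my CD161 portion never does. Nor am I assigning CD161 status to individual cytokine producers. Surface staining is appropriate for resting cells, so I expect a representative percentage. I'll apply viability dye, stain the three surface markers as written, and report CD161+ cells as a fraction of live CD8+ T cells.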